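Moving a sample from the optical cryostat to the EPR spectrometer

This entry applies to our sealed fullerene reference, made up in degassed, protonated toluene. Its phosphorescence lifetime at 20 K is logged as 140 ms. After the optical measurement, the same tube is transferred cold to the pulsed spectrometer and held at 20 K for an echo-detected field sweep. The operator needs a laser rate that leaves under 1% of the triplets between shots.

1. Compare the logged conditions with the planned ones. A triplet this slow can last appreciably longer when a protonated glass is replaced by a deuterated one, because losing about 1 s⁻¹ of matrix decay matters even for a hydrogen-free molecule. Here the tube, solvent and temperature are all unchanged, so that concern does not apply.

2. Adopt 140 ms without an added factor. Phosphorescence and the thermalized EPR signal follow the same triplet population, so changing instruments gives no reason to expect a longer lifetime.

3. Calculate the ceiling from f ≤ 1/[τ ln(1/r)], where r is the acceptable surviving fraction. With r = 0.01, it is about 1.55 Hz. Choose 1.4 Hz, which allows roughly five lifetimes per cycle without wasting instrument time.

4. Make the routine check at half that rate. An unchanged echo per shot shows that the sample is recovering between flashes.

5. Return to 1.4 Hz and acquire the sweep. Enter the solvent, its isotopic composition and the temperature in the log, so the next user can make the same comparison.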